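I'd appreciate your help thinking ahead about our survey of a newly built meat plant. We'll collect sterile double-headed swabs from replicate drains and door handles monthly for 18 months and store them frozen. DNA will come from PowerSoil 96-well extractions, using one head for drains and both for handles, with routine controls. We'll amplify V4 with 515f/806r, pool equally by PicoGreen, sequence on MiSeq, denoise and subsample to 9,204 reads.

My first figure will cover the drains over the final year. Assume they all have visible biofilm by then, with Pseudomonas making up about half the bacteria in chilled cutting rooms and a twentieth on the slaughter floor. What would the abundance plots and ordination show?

Stray DNA from reagents or neighbouring wells matters when a swab contributes little template of its own. That could affect handles and the earliest drain samples, but visible biofilm should exceed reagent background by orders of magnitude. To erase a difference between 50% and 5%, contamination would have to rival the biofilm DNA itself, which is unlikely and should be conspicuous in your controls.

Differences in lysis and 16S copy number will also shift read proportions away from cell proportions. However, Pseudomonas lyses readily and amplifies well with these primers, and even a twofold bias would leave a tenfold contrast obvious.

Your abundance plots should therefore show Pseudomonas as the dominant band in cutting room drains, at roughly half the reads, and a thin band on the slaughter floor, at roughly a twentieth. That is nominally 4,600 versus 460 of your 9,204 reads, so subsampling will preserve the difference. In a Bray-Curtis or weighted UniFrac ordination, the two areas should separate, probably along the first axis, with Pseudomonas variants associated with the chilled rooms. Expect some scatter by drain and month, depending on the remaining taxa. For this figure, I would proceed as planned.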